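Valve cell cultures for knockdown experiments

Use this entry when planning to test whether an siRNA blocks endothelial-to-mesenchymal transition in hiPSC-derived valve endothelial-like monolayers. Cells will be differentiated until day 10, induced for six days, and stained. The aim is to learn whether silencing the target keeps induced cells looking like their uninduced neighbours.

1. Reserve uninduced wells for both day 10 and day 16. Cultures specified with VEGF, BMP4 and TGFβ1 can pass the early stain and then turn mesenchymal spontaneously, making a useless siRNA appear to match the controls.
2. Retain an established recipe if its markers last through day 16, because stability differs between laboratories. Otherwise follow steps 3–5, alongside any recipe being replaced.
3. Make progenitors in E6 using 25 ng/mL Wnt3a and 100 ng/mL BMP4 for one day, then 20 ng/mL FGF2 and 50 ng/mL BMP4 until day 4. High yield depends on these progenitors.
4. Replate and specify in E6 with 100 ng/mL VEGF alone, which gives largely stable, inducible cells.
5. From day 10, induce in E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1. Leave controls in VEGF medium, since maintenance is part of the recipe.
6. Compare PECAM1, NFATC1 and ACTA2 in reserved and induced wells, as this stability is established for one line. Expect controls to stay mostly endothelial, and score knockdowns in the batches where they do.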